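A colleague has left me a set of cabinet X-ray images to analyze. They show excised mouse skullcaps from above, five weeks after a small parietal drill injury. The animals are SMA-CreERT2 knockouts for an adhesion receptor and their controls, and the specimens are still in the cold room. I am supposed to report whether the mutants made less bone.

Each pixel records attenuation through the whole skull thickness, so old cortex and every layer of repair are superimposed. Nearly two thirds of the new bone should be dural, which this Cre mostly misses. A real deficit could therefore barely alter these images.

I need cross-sections through each hole. I'll follow the cement line, measure new bone on top, at the advancing edge and underneath, and average each per mouse. My main genotype tests will use whichever sites light up in injured reporters given matching tamoxifen. The radiographs will be supporting evidence.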